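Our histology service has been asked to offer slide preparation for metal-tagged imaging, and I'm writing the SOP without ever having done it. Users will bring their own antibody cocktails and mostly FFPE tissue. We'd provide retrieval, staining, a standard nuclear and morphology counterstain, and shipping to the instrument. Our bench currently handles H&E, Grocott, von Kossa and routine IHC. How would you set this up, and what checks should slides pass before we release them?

I'd use iridium for nuclei and a serial H&E for morphology, leaving metal histochemical stains off the imaging slide. In particular, avoid a silver nitrate counterstain, which can form flakes with iridium that mimic nuclei. For a tissue outline, users can combine markers such as pan-cytokeratin, CD44 and fibronectin. Keep dedicated plasticware, reagents and bench space, since Grocott and von Kossa bring silver contamination and detergents can carry barium.

Confirm the platform first. MIBI needs conductive slides and its own protocol, but for imaging mass cytometry:

- Cut 4 to 5 µm sections onto charged slides, bake at 60°C for two hours, dewax and rehydrate.
- Retrieve in pH 9 Tris-EDTA at 96°C for 30 minutes, unless the panel was validated in citrate.
- Block in 3% BSA for 45 minutes, then apply the spun cocktail overnight at 4°C.
- Wash in 0.2% Triton X-100, then metal-free PBS.
- Apply 125 µM iridium stock, freshly diluted 1:400, for 30 minutes.
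- Rinse in ultrapure water, air dry and ship with desiccant, without coverslips.

Before release, check:

- Brightfield shows no folds, lifting, crystals or deposits in the target regions.
- The batch's tonsil control, test ablated by the facility, shows crisp nuclei, with iridium matching histone H3, and expected marker patterns.
- An unstained, processed section shows negligible metal background.
- The metal list has no clashes and travels with the marked H&E.

Pilot the whole process on control tissue before accepting samples, and freeze iridium in single-use aliquots.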